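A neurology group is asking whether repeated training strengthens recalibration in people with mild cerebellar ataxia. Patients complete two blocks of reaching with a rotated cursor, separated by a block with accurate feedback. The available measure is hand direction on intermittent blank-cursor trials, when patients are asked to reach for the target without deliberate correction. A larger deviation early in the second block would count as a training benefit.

Start with what moves the hand. Deliberate aim adds to recalibration, and imperfect switching carries a fraction λ of that aim into blank-cursor trials. Between blocks, therefore:

Measured change ≈ recalibration change + λ × aim change.

Recalling a strategy makes the last term positive early on, which can disguise unchanged or reduced recalibration. Since λ is unknown, remove the reason to aim. Fix the cursor's path 15° off target, explain this, and have patients ignore it and reach straight for 80–100 four-target cycles. Confirm each block with about ten no-feedback cycles, preceded by equal pauses.

What remains has roughly three sources:

Recalibration change ≈ prior-exposure effect + leftover adaptation − suppression by washout feedback.

Eliminate the leftover by reversing the clamp until median hand angle stays within 5° of the target for six cycles, then giving at least thirty accurate-feedback cycles. Check for rebound after one-minute breaks.

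Suppression can amount to a few degrees, though its size in ataxia needs checking. Give comparable patients matched accurate-feedback practice before their first clamp, and judge relearning against their curve.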